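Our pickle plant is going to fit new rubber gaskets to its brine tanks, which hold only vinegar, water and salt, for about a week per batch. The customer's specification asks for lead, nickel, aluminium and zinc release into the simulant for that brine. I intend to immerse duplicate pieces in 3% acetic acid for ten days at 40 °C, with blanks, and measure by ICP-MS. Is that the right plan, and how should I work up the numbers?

Go ahead with 3% acetic acid as planned. A second soak in 50% ethanol matters when an elastomer is being screened for its worst case or cleared for dairy or alcoholic foods, since some formulations release much more lead or nickel into that liquid. Your gaskets will meet only vinegar brine, and acid is the simulant you have been asked about.

Submerge the pieces in polypropylene tubes, using 2 mL per cm² with the cut edges counted. A week of contact calls for the ten days you have chosen. Afterwards, spike the recovered liquids and blanks with ruthenium as the internal standard, dilute them tenfold in 3.5% nitric acid containing 200 μg/L gold, and measure.

Correct for that dilution. Taking release per unit area to be the same in the tank, multiply each concentration by the wetted gasket area per brine volume, in cm²/mL, and divide by 0.5. Report those four values against the customer's limits, and accept the gaskets for metals if they meet them.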